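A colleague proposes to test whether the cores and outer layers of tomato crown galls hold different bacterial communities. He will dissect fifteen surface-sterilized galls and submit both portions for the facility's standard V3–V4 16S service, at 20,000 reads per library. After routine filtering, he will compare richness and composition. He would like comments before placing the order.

This order is likely to leave too few bacterial reads. The primers amplify tomato chloroplast and mitochondrial genes too, and even the more selective V5–V7 region, with size selection, yields under 10% bacteria from these galls. He should expect fewer than 2,000 usable reads where about 10,000 are needed.

I recommend V5–V7 with blocking oligos against both organelles in the first-round PCR. They should be exact tomato matches, dissimilar to bacterial genes and made non-extendable by a 3′ C3 spacer. In galls this boosts the bacterial proportion by a factor of around twenty and outperforms blocked V3–V4. Host reads still predominate, so each library needs at least 10,000 reads divided by the lowest bacterial fraction he measures.

Blocking has not served all labs equally, and he should first sequence a few core and outer extracts both ways. I would withdraw my recommendation of those oligos if the bacterial proportion hardly moved, or if particular taxa kept disappearing at matched bacterial depth. Barring either result, he should replace the standard service with blocked V5–V7 libraries for all thirty samples.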